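A biochemist would naturally assume that if deleting a domain abolishes a compound's small effect on protein melting temperature, that domain holds a specific binding site. However, ordinary detergent can reproduce the pattern, probably by sticking weakly to hydrophobic surfaces. Differing from an untreated sample is thus a test that even nonspecific agents can pass.

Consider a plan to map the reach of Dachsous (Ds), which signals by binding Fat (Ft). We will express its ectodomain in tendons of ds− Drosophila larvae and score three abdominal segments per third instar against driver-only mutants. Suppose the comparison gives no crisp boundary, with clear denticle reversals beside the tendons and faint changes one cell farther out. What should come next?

Here again, a small effect is judged against the complete absence of its agent, so anything that agent does incidentally will look specific. The ectodomain stands where the compound stood, and the faint changes resemble the small melting shift. Accepting them could double the apparent range.

The remedy differs slightly. The biochemist substitutes an unrelated molecule, while we keep the molecule and take away its partner. Distant denticles can still shift in larvae without Ft, by an unknown route, so that background must be measured. Drive the identical construct in ft− larvae, alongside ft− larvae with driver alone, since the ds− baseline cannot serve both mutants. Score blind, beginning with five animals per genotype. Row by row, deduct the ft− change from the ds− change, and draw the boundary where the excess shift toward the source is no longer detectable.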